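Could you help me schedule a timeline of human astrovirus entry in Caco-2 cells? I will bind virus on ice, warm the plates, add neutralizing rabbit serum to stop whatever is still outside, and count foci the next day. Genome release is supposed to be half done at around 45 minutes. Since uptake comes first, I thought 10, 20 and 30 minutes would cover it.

Each focus comes from virus your serum could no longer stop. For at least one human astrovirus in Caco-2 cells, this escape trails measured genome release, reaching halfway in roughly one or two hours depending on the antibody. Your schedule could miss it.

Warm untreated cells for 0, 30, 60, 120, 180 and 240 minutes, and divide foci with serum by foci in paired wells without it. Confirm that almost nothing survives at zero, then interpolate between warmed samples on either side of 50%, adding times if needed. Enter that value on your timeline as serum escape.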